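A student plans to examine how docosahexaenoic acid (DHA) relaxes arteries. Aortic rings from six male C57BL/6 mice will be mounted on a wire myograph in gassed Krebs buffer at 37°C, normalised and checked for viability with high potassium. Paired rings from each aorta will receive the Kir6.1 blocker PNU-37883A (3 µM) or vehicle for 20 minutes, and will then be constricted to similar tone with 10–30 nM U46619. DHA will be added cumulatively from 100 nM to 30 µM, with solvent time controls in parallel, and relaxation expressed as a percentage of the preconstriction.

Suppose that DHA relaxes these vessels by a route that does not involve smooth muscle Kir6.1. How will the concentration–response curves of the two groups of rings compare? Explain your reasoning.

Let's start with what makes PNU-37883A a "Kir6.1 blocker". It earned that label against currents and relaxations evoked by channel openers, and by preferring vascular to cardiac and pancreatic ATP-sensitive channels. With an opener, we already know which channel drives the response, so the drug's other actions can go unnoticed. To predict overlapping curves here, we must also assume that it spares whatever route DHA uses.

Does DHA give us that assurance? It enters membranes, affects several ion channels, yields vasoactive metabolites and can oppose thromboxane receptor signalling. PNU-37883A is a lipophilic, cationic pore blocker used at micromolar concentration, and its selectivity within one channel family says little about those routes. Even partial interference with a major one could visibly shift the curve, and neither solvent controls nor high potassium would reveal the cause.

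We might also worry that blocking resting channels raises tone and makes relaxation harder. Matching the preconstriction largely deals with that, provided both groups need similar U46619 concentrations.

So we cannot count on overlap. A perfectly selective blocker would give it, but the PNU-37883A curve could well lie to the right, with less relaxation, even though Kir6.1 plays no part. Whether and how far it shifts needs a test, and a shift alone could falsely implicate the channel. We should compare glibenclamide, remembering that it can itself antagonise U46619, and ideally use rings lacking smooth muscle Kir6.1. If those rings relax normally to DHA and PNU-37883A still inhibits them, the drug is acting elsewhere.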